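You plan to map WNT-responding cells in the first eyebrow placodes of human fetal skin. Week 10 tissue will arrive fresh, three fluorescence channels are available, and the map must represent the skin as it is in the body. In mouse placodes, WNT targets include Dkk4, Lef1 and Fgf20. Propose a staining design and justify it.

Model answer: The candidate readouts are known from another animal. A pathway can be conserved without every target being conserved, so one silent target can make an active pathway look inactive.

DKK4 would produce that error here. For unknown reasons, it is essentially undetectable in situ in native human placodes, which nevertheless express other WNT targets. Culturing the skin first would mislead differently, because culture itself induces some DKK4.

I would fix the mapping tissue immediately, stain for LEF1 and FGF20, and identify placodes with EDAR. DKK4 would go on adjacent sections, with a negative expected. To validate its probe, I would culture spare skin for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, alongside vehicle. If stimulated skin stained and native placodes did not, I would record DKK4 as below detection and draw the map from the other targets.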